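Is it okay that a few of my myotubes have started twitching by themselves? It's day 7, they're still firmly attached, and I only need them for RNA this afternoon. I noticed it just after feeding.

Yes, that's normal. Spontaneous twitching at day 7 means the myotubes have matured enough to contract, and a medium change often sets it off. Since they're firmly attached, go ahead with the RNA this afternoon.

Rinse gently down the side of the well, because contracting myotubes peel more easily, and add lysis buffer straight to the dish. If any start lifting, skip the rinse and lyse right away. Harvest all the dishes you're comparing at the same interval after feeding, as fresh medium briefly shifts gene expression.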